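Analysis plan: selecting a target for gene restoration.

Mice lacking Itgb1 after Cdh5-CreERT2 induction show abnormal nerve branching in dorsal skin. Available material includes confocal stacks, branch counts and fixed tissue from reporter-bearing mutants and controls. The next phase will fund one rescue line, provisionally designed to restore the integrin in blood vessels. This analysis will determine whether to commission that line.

These counts arise from a driver that recombines both endothelium and VE-cadherin-expressing perineurium, where receptor loss can alter branching. Vascular rescue could therefore target the wrong cells. We will first examine thick bundles for reporter-positive, CD31-negative sheaths and test them for integrin loss. If it is lost, we will delete Itgb1 using Krt19-CreERT, scoring branches per labeled nerve against hair-cycle-matched reporter controls. Perineurial involvement is untested for this gene, and sparse deletion makes a negative result inconclusive. Commissioning will then require reproducing the phenotype with an endothelial driver verified to spare perineurium.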